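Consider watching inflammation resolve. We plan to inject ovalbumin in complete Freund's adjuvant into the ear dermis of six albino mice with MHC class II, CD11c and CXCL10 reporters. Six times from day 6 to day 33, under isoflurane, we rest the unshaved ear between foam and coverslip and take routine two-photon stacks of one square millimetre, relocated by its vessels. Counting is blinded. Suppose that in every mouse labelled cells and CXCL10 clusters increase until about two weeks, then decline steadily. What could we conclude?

We first ask whether repeated imaging could itself produce the rise and fall. Bleaching would have to persist between sessions, but these are on average about five days apart, giving cells time to replace their fluorescent proteins. Laser injury could recruit cells, but albino skin lacks the melanin that makes ears prone to heating, and we neither shave the ear nor operate on it. Any irritation from routine stacks should be slight beside the response to complete Freund's adjuvant.

Relocating the field by its vessels means that we follow the same tissue throughout, so each mouse serves as its own reference. Blinded counting and the same course in all six animals make observer bias or chance an unlikely explanation.

We can therefore conclude that, in the imaged dermis, the accumulation of MHC class II and CD11c reporter-positive cells and CXCL10-expressing clusters peaks at about two weeks and then recedes through day 33. By these measures, the local inflammation builds and then progressively resolves.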